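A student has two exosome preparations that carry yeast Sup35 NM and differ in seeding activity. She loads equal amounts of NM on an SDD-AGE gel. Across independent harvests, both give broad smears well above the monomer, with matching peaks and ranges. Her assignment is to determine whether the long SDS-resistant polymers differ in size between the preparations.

**1. When would matching smears be a poor basis for a conclusion?**

They mislead when the question includes small oligomers or assemblies that fall apart in detergent. SDD-AGE separates the former badly and loses the latter. Comparing those species requires mild glutaraldehyde cross-linking of unlysed vesicles, followed by SDS-PAGE and blotting, with vesicles carrying only soluble protein as a control.

**2. Does that difficulty affect her assignment?**

It does not. She was asked about long SDS-resistant polymers, which are exactly what her agarose gel preserves and separates. After cross-linking, they would sit unresolved at the top of a polyacrylamide gel. SDD-AGE is the right assay.

**3. How should she analyze and report her data?**

She should take unsaturated exposures, plot signal against migration distance, and overlay normalized profiles from the same gel. Because the peaks and ranges agree across harvests, she can report no detectable size difference among the long SDS-resistant polymers. That completes the assignment, while leaving open why the preparations seed differently.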